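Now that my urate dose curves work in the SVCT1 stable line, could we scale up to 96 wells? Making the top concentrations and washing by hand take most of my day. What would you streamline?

Yes, a stable line should transfer well. I'd prepare the doses in a separate plate and wash the whole cell plate at once, which tackles both slow steps.

If you're dissolving urate directly in buffer, switch to a fresh 25 mM stock in 0.1 M NaOH (4.2 mg/mL), using portions of powder weighed ahead. Make one top solution in warm HEPES-buffered medium, readjust it to pH 7.4, and dilute it in a deep-well block with sodium-matched vehicle. One block can feed several plates. Keep it warm and use it promptly, because millimolar urate can precipitate on standing.

If the top doses still slow you down, try sodium-matched buffer with 20 mM CAPS at pH 10. It holds 1.5 mM urate, and SVCT1's five-minute uptake should be about the same as at pH 7.4. First confirm that cells stay intact and mock-subtracted uptake at 10 µM matches in both buffers. Report the constants as pH 10 values, since Km and Vmax could both shift, and keep inhibition and physiological work at pH 7.4.

For washing, a plate washer with gentle dispensing and raised aspiration pins is the best thing to borrow, provided it's approved for any radiolabel you use. Start with three 200 µL washes of ice-cold buffer. Otherwise, an eight-channel aspirator and an electronic multichannel pipette will save much of the time cheaply. Use poly-D-lysine plates so the cells stay put.

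Seed roughly 30,000 to 40,000 cells per well, adjusting for near confluence the next day. Start uptake with 50 to 100 µL on a 37°C block, and start and stop columns in the same order at the same pace. A 96-channel pipettor is better if your uptakes last only a minute or two. Eight doses in triplicate on SVCT1 and control cells fill half a plate.

The main tradeoff is signal, since each well has about a sixth of the area of one in a 24-well plate. Lyse in 30 to 50 µL and check that your lowest dose is still measurable. If it isn't, lengthen uptake within the linear range or use 48 wells.

Before switching, run one plate beside your current format, comparing Km, uptake per mg protein and edge versus centre wells. Aim for replicate variation below about 15%.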